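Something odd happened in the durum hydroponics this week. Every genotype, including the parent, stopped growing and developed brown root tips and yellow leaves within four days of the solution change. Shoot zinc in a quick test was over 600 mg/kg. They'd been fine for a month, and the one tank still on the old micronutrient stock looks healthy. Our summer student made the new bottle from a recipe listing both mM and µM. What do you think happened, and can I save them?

This is almost certainly zinc toxicity from a stock made in mM instead of µM, a thousandfold overdose. Copper, manganese and boron may be high too. Check the student's weighings, and keep the bottle for analysis.

Today, drain and rinse the tanks and lines, rinse the roots in deionised water, and give them 15 minutes in 0.5 to 1 mM calcium chloride. Refill using the old stock at about pH 6, keeping normal iron, and change again after a day or two.

Plants with firm crowns may recover, with new white roots in a week or so. Survivors can provide seed, but their mineral data are compromised, so resow now. Rewrite the recipe in grams per litre, with the dilution stated.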